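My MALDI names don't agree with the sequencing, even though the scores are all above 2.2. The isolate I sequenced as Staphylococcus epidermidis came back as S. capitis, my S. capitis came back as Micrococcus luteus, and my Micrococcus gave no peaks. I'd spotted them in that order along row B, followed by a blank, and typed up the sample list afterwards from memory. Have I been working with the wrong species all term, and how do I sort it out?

Your cultures are probably fine. This looks like a sample list that is out by one position, because each name received the result expected from the next spot. Your S. epidermidis entry read the S. capitis spot, S. capitis read the Micrococcus, and Micrococcus read the blank, hence no peaks. The high scores only show that the spectra matched the library well, whatever label was attached.

If the target hasn't been cleaned, compare the positions of the dried spots with those in the run file. You may, for example, have spotted B1 to B3 but entered B2 to B4. Reading the spot just before your first listed position should give S. epidermidis. Check any other samples on that run too, since they may share the shift.

For your records, rerun the three from fresh overnight cultures instead of just relabelling the old results. Fill in the plate map before spotting, put each isolate on in duplicate, and leave an empty position between isolates so that any shift is obvious. Include the usual standard and a matrix blank. If the Micrococcus gives a weak spectrum, add one microlitre of 70 per cent formic acid to the smear and let it dry before adding matrix.

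Meanwhile, look at your plates. M. luteus is usually distinctly yellow, with tetrads on a Gram stain, whereas both staphylococci are usually white or greyish. If your S. capitis is white and your Micrococcus yellow, that supports a list error.

Only if the carefully mapped repeat still disagrees would I suspect mislabelled or mixed cultures. In that case, streak out your original frozen stocks and run MALDI and sequencing from the same purified colony, using tuf or rpoB for the staphylococci because their 16S genes are very similar. Comparing those with your working plates will show which you have been using.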